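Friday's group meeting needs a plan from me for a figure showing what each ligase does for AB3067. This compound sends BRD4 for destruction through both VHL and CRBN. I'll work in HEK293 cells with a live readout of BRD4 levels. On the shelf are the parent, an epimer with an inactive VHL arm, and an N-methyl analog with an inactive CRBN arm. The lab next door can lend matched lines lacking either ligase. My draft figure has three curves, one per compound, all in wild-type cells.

I should borrow the knockouts and make the three curves from AB3067 alone, in wild-type, VHL-null and CRBN-null cells. That way each gap reflects a missing ligase while the molecule stays constant.

My draft would tell the wrong story. In HEK293 cells the epimer degrades BRD4 more potently than AB3067, making VHL look useless. Yet removing VHL weakens AB3067 by tens of times and halves its top rate. The N-methyl analog is also a poor match in these cells, since it trails the parent even when CRBN is gone. Better entry into cells probably explains the epimer's edge, but I needn't settle that for this figure.

I'll dose in threefold steps from 5 pM to 3 µM and record for 24 hours. For each knockout I'll calculate the fold change from wild type in half-maximal concentration and in maximal rate. If I can get rescue constructs, I'll restore each ligase to exclude clone effects.

An analog could stand in only if it overlaid the parent in the corresponding knockout. Neither does, so Friday's proposal is one compound in three lines.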